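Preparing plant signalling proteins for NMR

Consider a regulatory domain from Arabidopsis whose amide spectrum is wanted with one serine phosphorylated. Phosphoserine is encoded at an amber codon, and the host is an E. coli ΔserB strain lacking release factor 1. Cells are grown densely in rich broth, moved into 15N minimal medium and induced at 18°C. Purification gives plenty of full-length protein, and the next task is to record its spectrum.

Without release factor 1, full length does not prove phosphorylation, because near-cognate tRNAs also fill the amber site with ordinary amino acids. After dense growth and transfer, up to 90% of the product can lack phosphate. Instead, dilute a starter 1:100 directly into complete labelled medium, induce at an OD600 of 0.6–0.8 and express at 37°C, cooling towards 25°C only for solubility. Roughly 80–90% phosphorylation is attainable at 37°C. Evidence across sites is thin, so check yours on a Phos-tag gel beside unphosphorylated protein.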